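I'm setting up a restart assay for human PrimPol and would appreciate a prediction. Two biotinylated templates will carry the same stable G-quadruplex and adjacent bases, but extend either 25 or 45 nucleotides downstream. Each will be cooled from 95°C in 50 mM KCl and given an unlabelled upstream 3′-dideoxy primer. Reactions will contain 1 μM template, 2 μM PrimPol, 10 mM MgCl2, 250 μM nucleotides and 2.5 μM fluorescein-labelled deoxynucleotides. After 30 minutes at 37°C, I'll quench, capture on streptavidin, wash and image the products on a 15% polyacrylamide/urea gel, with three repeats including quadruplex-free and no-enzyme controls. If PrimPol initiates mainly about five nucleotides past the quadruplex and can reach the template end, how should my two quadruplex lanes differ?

Fluorescein marks newly made DNA, which stays paired with the biotinylated template during capture and separates from it on the urea gel. Could the upstream primer contribute misleading bands? It is unlabelled and lacks a 3′ hydroxyl, and PrimPol has no proofreading exonuclease to unblock it. Even a trace of unblocked primer would either stall at the same length on both templates or read through to give much longer products, so it would not mimic restart.

Product length therefore reflects the distance from initiation to the template end. Expect a main band or tight cluster at roughly 20 nucleotides with the shorter template and roughly 40 with the longer, a shift of about 20 nucleotides.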